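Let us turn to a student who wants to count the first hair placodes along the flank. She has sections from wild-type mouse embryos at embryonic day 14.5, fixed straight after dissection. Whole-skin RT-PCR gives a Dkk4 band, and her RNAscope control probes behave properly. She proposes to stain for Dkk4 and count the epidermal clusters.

The standard approach is to count Dkk4 clusters as placodes, and its weakness appears in uncultured human fetal skin. There the transcript seems to stay below in situ detection even with a positive PCR, so you need another marker and a stimulated explant to validate the probe. But these are mouse embryos, whose placodes express Dkk4 abundantly. She can proceed as proposed. She should hybridise with the mouse probe, count discrete epidermal clusters above the negative control, and divide by the length of epidermis examined.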